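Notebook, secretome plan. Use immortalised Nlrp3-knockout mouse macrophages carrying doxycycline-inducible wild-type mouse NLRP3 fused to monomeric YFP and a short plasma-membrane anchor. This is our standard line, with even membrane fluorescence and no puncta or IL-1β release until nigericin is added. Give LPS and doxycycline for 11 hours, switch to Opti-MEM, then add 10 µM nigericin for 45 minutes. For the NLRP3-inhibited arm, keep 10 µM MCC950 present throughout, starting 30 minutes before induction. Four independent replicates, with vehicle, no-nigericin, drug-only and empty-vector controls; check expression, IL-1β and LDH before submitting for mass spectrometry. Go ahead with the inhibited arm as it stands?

The inhibited arm depends on MCC950 still working on this particular fusion. The drug binds the NACHT domain and holds NLRP3 in its inactive conformation. Mine has the wild-type mouse sequence, so the pocket should be intact. An anchor could crowd the protein into an active state, or a dimerising tag could nucleate assembly, and either might weaken inhibition. But the YFP is monomeric, fluorescence is even, and there are no puncta or IL-1β release before nigericin. That describes a resting sensor which still needs its trigger, just what the drug should hold shut.

Timing also works in my favour. MCC950 arrives before doxycycline, so each new molecule meets it as it is made, and 10 µM is far above what macrophages usually need. Keeping it present throughout includes the Opti-MEM switch, leaving no washout interval. Nearly twelve hours at that dose could have off-target effects or alter NLRP3 abundance, but the drug-only control and expression check already address those possibilities.

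The cells themselves will contribute background. Immortalised macrophages are commonly made with an oncogenic retrovirus and can shed viral proteins and vesicles, while doxycycline can affect mitochondrial translation. However, the inhibited and vehicle arms share both the line and the induction, so neither should create a difference between them over such a short collection.

Nigericin will still exchange potassium for protons when NLRP3 is blocked, disturbing lysosomes and perhaps releasing some proteins. I should therefore expect the inhibited secretome to differ somewhat from the unstimulated one. That is useful information, and the empty-vector cells will show which release needs no NLRP3. Any substantial failure to block pyroptosis would appear in the IL-1β and LDH measurements before I pay for mass spectrometry.

None of this gives me a reason to change the design. I am confident that MCC950 will strongly suppress activation in this line, and I'll run the inhibited arm as written, with the four replicates and the controls already planned.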